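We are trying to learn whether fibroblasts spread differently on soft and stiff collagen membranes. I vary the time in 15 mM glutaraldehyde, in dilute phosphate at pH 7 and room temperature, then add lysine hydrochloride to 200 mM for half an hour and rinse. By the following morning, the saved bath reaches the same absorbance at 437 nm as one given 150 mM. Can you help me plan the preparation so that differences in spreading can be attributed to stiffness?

The natural move is to accept the matching colors as proof of a good quench and seed the cells. However, your bath had all night to react, while the membranes had half an hour. Lysine hydrochloride adds equimolar chloride, and the salt appears to retard the reaction enough that 200 mM can color more slowly than 20 mM. Lingering aldehyde could both alter stiffness and harm cells, so settle the quench first.

1. Bring the lysine stock to pH 7. Set up replicates at 20, 50, 100, 150 and 200 mM in your actual bath at working temperature, and monitor the pH. Leave out collagen, which scatters light.

2. Alongside them, run 50 mM supplemented with 150 mM NaCl. A shift toward the 200 mM curve shows that salt contributes, although it cannot separate chloride from ionic strength.

3. Measure absorbance at 437 nm, subtracting the baseline, every five minutes to 30 minutes and again at one and 24 hours.

4. Define A∞ as the final value on which several high doses agree. Compute X(t) = A(t)/A∞ with that single denominator, since low doses may stop short.

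5. Select the highest X within the time your softest membrane allows, counting both cross-linking and quenching. Switching to free-base lysine will not avoid the chloride if you neutralize it with hydrochloric acid.

6. Quench real membranes, wash thoroughly, and confirm that their stiffness has stopped drifting. Assay residual aldehyde independently before seeding. Color misses some adducts, so believe the direct assay if they conflict.

A reasonable provisional setting is 50 mM for 30 minutes, which should give roughly three-quarters apparent conversion. The evidence for it is narrow, and saline or thick membranes may move the optimum, so let your own curves decide. Finally, plot spreading against the stiffness measured after washing.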